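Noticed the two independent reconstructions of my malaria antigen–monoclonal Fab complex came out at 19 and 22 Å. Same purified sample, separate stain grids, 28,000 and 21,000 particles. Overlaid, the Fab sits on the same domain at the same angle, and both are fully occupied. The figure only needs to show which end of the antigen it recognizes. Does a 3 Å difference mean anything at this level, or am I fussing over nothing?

You can stop worrying. A 3 Å gap is ordinary for negative stain, where stain thickness, particle number, orientations and masking all shift the resolution estimate. Two independent maps placing the Fab on the same domain at the same angle are good evidence for which end it recognizes.

Use the 19 Å map for the figure, give its resolution and particle count, and mention that a second grid gave the same result. If you show an overlay, low-pass filter both to about 22 Å and contour them to similar volumes so that they compare fairly. There's no need to collect more data.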